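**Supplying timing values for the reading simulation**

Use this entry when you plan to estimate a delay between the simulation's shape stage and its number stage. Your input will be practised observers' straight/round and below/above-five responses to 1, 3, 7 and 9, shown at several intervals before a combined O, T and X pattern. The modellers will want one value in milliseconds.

Most people would subtract the two thresholds. However, this mask hits 1 and 7 hardest, and the judgement grouping them typically wins, probably through guessing.

1. Add detection trials, half blank, to measure visibility.
2. Fit accuracy = s + (1−s)g, where s = 1−exp(−(interval/α)^β), to separate seeing from guessing. Use per-digit α across tasks, a blank α, one β and per-task guessing rates setting g.
3. Refit with per-task α to test the alternative.
4. If the digit model's AICc is over 10 lower, report that no stage delay is required. Otherwise, mark the gap unexplained and withhold the value.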